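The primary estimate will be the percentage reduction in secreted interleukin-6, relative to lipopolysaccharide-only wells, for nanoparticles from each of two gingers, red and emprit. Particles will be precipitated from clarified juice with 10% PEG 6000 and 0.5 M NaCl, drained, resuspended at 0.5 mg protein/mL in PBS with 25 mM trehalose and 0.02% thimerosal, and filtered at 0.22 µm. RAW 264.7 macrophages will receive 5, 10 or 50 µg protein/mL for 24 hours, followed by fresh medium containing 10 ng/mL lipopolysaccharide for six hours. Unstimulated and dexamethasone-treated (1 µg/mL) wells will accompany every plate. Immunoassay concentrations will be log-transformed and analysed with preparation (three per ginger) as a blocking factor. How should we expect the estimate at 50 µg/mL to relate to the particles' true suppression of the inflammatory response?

A misleading result could show low unstimulated interleukin-6, a strong lipopolysaccharide response and good dexamethasone suppression. None of those wells receives the particle buffer, so none would reveal that it kills macrophages.

That buffer contains 0.02% thimerosal, or 200 µg/mL, which passes through the filter. Dosing at 50 µg protein/mL dilutes the stock only tenfold, leaving 20 µg/mL, roughly 50 µM. This thiol-reactive organomercurial is typically cytotoxic at low micromolar concentrations over 24 hours. Serum binding would have to remove nearly all its activity to protect the cells, which is unlikely. Changing the medium cannot restore dead cells, and even the lower doses deliver roughly 5 and 10 µM, potentially mimicking a dose response. Residual PEG and 2.5 mM trehalose should be minor by comparison.

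The estimate at 50 µg/mL should therefore greatly overstate any true suppression, probably approaching 100% for both gingers even if the particles are inactive. Blocking by preparation cannot remove a bias shared by all preparations. Prepare the particles without thimerosal, relying on sterile filtration and frozen aliquots, include a matched mock-preparation vehicle, and measure viable cell numbers at harvest. Subtracting a thimerosal vehicle effect would not suffice, because too little response would remain to measure.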